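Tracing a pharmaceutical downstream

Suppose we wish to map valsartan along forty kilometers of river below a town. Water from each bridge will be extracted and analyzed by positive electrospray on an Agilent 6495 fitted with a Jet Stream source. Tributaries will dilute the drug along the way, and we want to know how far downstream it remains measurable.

The apparent end of a plume depends on the assay's sensitivity, and here that depends heavily on the mobile phase. Habit suggests 0.1% formic acid for a protonated analyte. Yet on at least one instrument of this type, most sartans produce only about a tenth of the [M+H]+ signal with formic acid that they produce with 1 mM ammonium fluoride. Fluoride is therefore the starting choice.

With it, 2 µL injections of solvent standards give quantification limits of a few tenths of a ng/mL. River extracts bring their own background, so their limits must be measured separately.

To confirm the choice, fortify an upstream extract at 5–10 ng/mL and inject 2 µL in triplicate with each additive. Keep the column, gradient and source settings the same, flush at the changeover and allow wide windows for shifted peaks. Compare the area and signal-to-noise of valsartan's weaker transition. Unless fluoride fails to improve that signal-to-noise, analyze the whole river with 1 mM ammonium fluoride.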